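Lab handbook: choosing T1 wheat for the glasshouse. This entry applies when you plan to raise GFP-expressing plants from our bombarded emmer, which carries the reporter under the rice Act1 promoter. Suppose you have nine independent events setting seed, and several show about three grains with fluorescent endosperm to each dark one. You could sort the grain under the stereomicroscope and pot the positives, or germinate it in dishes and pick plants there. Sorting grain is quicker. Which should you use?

Start with dishes, and allow grain sorting only for events that pass the check below. In this material, fluorescent grains usually give fluorescent seedlings, but some give dark ones, and an occasional event gives only dark ones. Checking takes a few dozen grains per event and about a week. Advancing the wrong line can cost a generation.

1. Keep several independent events, separately labelled. Agreement between tissues varies by event, and you may need a replacement.

2. Record the endosperm counts, but do not choose on them. A 3:1 ratio is consistent with one locus expressing in endosperm, and embryos from the same event can segregate differently. Such events often hold several insertions, so use a Southern blot to assess insert complexity.

3. Take about 30 fluorescent grains per event, some dark grains and wild-type controls. The dark grains can reveal the less common case of expression in the embryo alone, and the wild type shows background fluorescence.

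4. Germinate them, keeping track of each grain's score so that the tissues can be compared. Isolating embryos 20–25 days after anthesis onto sterile medium is one suitable way.

5. Score the seedlings, and count the dark ones that came from fluorescent grains. None in 30 means a failure rate below about 10% at 95% confidence. Never apply one event's rate as a correction to another.

6. If you need to explain dark seedlings, use PCR to detect the transgene and RT-PCR to detect its transcript. These separate absent, silent and weakly expressed transgenes. Do not write "silenced" on appearance alone, because the cause of the mismatch is unknown and faint expression may be overlooked.

7. Assign each event a route. If all its fluorescent grains gave fluorescent seedlings, sort grain and make spot checks. If a few gave dark seedlings, pick plants from dishes. If most did, give the bench space to another event.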